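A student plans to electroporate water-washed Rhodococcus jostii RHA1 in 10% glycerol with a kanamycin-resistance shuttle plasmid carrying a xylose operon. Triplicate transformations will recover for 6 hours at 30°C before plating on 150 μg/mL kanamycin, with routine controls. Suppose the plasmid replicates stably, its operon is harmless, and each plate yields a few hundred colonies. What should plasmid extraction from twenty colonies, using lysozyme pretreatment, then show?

Electroporation lets plasmid into a small fraction of cells, and recovery allows them to express the resistance gene before meeting kanamycin. A stably replicating plasmid with a harmless insert is then inherited throughout each colony.

Could some colonies instead be resistant mutants? Mutation to withstand 150 μg/mL kanamycin is rare, roughly one cell in a hundred million or fewer, so a typical plating should give between none and a few, against the hundreds seen. The pulse permeabilises membranes and is not appreciably mutagenic, and six hours allows this organism only about one or two doublings, too few for a rare mutant to take over. The routine no-DNA plate should accordingly be blank or nearly so.

All twenty colonies, or very nearly all, should therefore yield the shuttle plasmid. Lysozyme weakens the tough cell wall enough for alkaline lysis, although yields will probably be lower than from E. coli. A restriction digest should match the input plasmid, showing the expected backbone and xylose operon fragments.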